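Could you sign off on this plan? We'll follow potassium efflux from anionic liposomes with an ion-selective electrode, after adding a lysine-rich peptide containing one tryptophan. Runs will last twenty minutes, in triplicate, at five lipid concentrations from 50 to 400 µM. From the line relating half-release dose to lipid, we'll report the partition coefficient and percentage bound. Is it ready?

You would be reporting the peptide's location while observing only its consequences. A one-way process can keep the record of an encounter after the molecule responsible has moved on. Constants drawn from such records may therefore differ from those found by counting molecules, however reproducible the runs.

Escaped potassium is that kind of record, much like escaped dye. For dye, well-fitting equi-activity lines can yield coefficients up to roughly eight times the tryptophan-derived values. The explanation is unproven and the evidence comes from a single system, so I can only suspect that your electrode would likewise exaggerate the percentage bound.

Label the efflux coefficient apparent, and add a measurement of free peptide before calling the plan complete. Take emission spectra of matching twenty-minute incubations, exciting at 280 nm and subtracting liposome blanks. Split each into two log-normal bands, one locked to the position and width of peptide in buffer. The other should be blue-shifted, near 330–335 nm if the tryptophan is buried. Calibrate the free amplitude against a known concentration and obtain percentage bound by difference. Cover both your peptide and lipid ranges, since the coefficient can pass through a peak or trough along either.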